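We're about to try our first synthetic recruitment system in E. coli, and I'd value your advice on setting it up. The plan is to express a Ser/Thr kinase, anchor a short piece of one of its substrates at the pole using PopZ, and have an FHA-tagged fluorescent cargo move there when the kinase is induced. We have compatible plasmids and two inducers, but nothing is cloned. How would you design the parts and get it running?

I'd build it in stages, starting with a matched kinase, substrate and FHA domain. A good choice is Mycobacterium tuberculosis PknB with GarA, whose FHA domain binds a phosphothreonine in its own N-terminal tail.

- For the anchor, fuse about 20 residues around GarA Thr22 to a flexible linker of 10 to 15 residues, then mCherry, then Caulobacter PopZ. Keep PopZ last, since its C terminus drives assembly.
- For the cargo, fuse the GarA FHA domain to monomeric superfolder GFP. Leave out the tail, which would bind the domain internally once phosphorylated.
- For the kinase, use the soluble PknB catalytic domain, roughly residues 1 to 330 with its juxtamembrane linker. Put it under your tightest promoter with a weak ribosome binding site, because leak can give recruitment before induction.

Put the anchor on the second inducer and express the cargo from a weak constitutive promoter, since excess cargo hides the focus. Clone kinase-dead (K40M) and Thr-to-Ala anchor controls alongside.

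First titrate the anchor until most cells have one polar focus and normal length. Add the cargo and confirm that it stays diffuse. Then express the anchor for about two hours at 30 °C, induce the kinase, and image on agarose pads containing inducer every 10 minutes for two hours. With an arabinose promoter, try 0.002 to 0.2% in glycerol medium, keeping glucose in the starter culture. Score the polar to cytoplasmic GFP ratio.

If nothing moves, check anchor phosphorylation by Phos-tag or phosphothreonine blot. If it's unphosphorylated, try more kinase or a longer substrate fragment. If it's phosphorylated, lower the cargo level or use two or three tandem peptides. Some FHA domains also seem to rely on contacts outside the phosphopeptide, so try a longer fragment before editing the motif (for GarA, the whole tail without its FHA domain). That may not apply to this pair, but it's cheap to clone both lengths at the start and compare them. Foci with the alanine anchor suggest aggregation or phosphorylation elsewhere on the fusion.

Expect little reversal after washout unless you add a phosphatase such as PstP, which can also reduce background from kinase leak.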